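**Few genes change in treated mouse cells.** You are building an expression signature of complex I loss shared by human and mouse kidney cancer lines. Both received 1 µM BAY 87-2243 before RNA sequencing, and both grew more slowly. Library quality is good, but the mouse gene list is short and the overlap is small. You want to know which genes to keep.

Verify blockade before selecting genes. The mouse cells may be underdosed by tenfold or more despite growing slowly, and looser statistical thresholds cannot repair that. Species is an uncertain guide, so titrate both lines, going to at least 20 µM in the mouse cells. Find the lowest concentration that lowers FCCP-uncoupled oxygen consumption to the rotenone/antimycin A background. Accept it, even if it looks high, provided isogenic complex I knockouts grow as well as in vehicle over 72 hours with pyruvate and uridine. Repeat any underdosed treatment, resequence, and rebuild the overlap.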